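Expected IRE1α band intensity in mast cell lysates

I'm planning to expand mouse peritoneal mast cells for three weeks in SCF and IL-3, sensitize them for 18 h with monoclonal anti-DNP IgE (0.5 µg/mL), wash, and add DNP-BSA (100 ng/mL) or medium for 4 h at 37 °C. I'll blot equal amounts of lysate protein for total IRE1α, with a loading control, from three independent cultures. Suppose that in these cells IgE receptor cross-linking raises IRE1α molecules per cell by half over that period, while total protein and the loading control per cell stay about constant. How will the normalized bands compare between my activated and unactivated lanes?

The signal begins as 1.5 times as much IRE1α per activated cell. IRE1α is an endoplasmic reticulum membrane protein, so it stays with the cells during degranulation and washing. Released granule contents could alter the denominator, but total protein and the loading control per cell are stipulated to stay about constant. Equal protein loads therefore represent about equal cell numbers.

At lysis, IRE1α could be left in the pellet or cut by the abundant mast cell proteases. To erase the increase, the activated sample would have to lose a third more of its IRE1α, proportionally, than the control. That is unlikely with rapid lysis in a strong detergent buffer with protease inhibitors, or directly in hot SDS. On the gel, phosphorylation may slightly retard or broaden the band, but an antibody against total IRE1α should detect both forms, and integrating the whole band retains them.

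The change might also reflect something peculiar to the IgE or antigen preparation. However, both groups receive the same IgE, and DNP-BSA at 100 ng/mL is a conventional cross-linking stimulus that would carry little contaminant. The premise also assigns the increase to cross-linking, so this concern does not alter the prediction.

The normalized IRE1α band should be about 1.5 times as intense in the activated lanes as in the unactivated lanes, with similar loading control bands, provided detection is within its linear range.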